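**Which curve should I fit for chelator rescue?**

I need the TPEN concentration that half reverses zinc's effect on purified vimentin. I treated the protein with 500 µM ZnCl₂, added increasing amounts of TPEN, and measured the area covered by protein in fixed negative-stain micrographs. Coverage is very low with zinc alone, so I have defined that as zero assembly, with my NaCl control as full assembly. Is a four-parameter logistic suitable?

**Accepted answer**

Replace the readout before fitting, because your zero may be extensively assembled. Vimentin can respond to zinc by forming bundles big enough for a light microscope, yet these scarcely show on stained grids. Why they go missing is unproven, but coverage could give you the wrong midpoint or even the wrong direction.

For each dose, mix 5 µL of 10 µM vimentin with 5 µL of 1 mM ZnCl₂ right on a slide. After 15 minutes under a coverslip at room temperature, check for fibres by differential interference contrast. Include a 2.5 mM zinc positive control, as bundling is better established there. Introduce TPEN or vehicle in the same small volume, without flushing, and keep the slides moist for 30 minutes. Let the series reach at least 1 mM TPEN, which should disorganize the fibres.

Score organized fibres across randomly selected wide fields, relative to vehicle, and fit your logistic if the response is sigmoidal. Also compare pellet and supernatant on a gel after spinning parallel reactions at 100,000 × g for 30 minutes, since losing visible bundles need not mean the protein became soluble.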